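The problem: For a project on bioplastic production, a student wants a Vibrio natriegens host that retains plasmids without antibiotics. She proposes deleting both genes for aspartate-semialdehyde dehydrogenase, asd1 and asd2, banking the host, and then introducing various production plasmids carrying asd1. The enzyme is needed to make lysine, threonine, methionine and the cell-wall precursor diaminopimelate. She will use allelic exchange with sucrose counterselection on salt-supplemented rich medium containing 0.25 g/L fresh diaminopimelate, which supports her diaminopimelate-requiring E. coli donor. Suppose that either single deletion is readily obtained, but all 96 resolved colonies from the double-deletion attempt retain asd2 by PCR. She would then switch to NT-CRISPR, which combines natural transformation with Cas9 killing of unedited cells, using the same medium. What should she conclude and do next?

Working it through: Getting either single deletion easily suggests that the genes cover for each other and that both deletion constructs work. If the second deletion were harmless, resolution should yield it reasonably often, so zero out of 96 looks like selection against the double mutant. Poor recombination or faulty sucrose counterselection fits badly, because the same procedure removes asd2 when asd1 is present.

Why would the double mutant die on supplemented medium? Degraded diaminopimelate is unlikely, since it is fresh and supports the donor. Rich medium should supply lysine, threonine and methionine, making their shortage a weaker explanation. But the donor only shows that E. coli can use external diaminopimelate. The compound must reach the cytoplasm, and I know that E. coli brings it in through cystine transporters. Nothing here shows that V. natriegens imports enough, particularly among competing nutrients in rich medium.

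If uptake is the obstacle, NT-CRISPR on the same plates would kill the unedited cells while the edited ones lysed, leaving mostly escapers. It would also mean that the empty host she intends to bank cannot grow under these conditions, however it is made. Plasmid stabilization could still work very well, provided the cell is never left without the enzyme.

I am fairly confident that the double deletion is inviable on this medium, and less sure that uptake is the reason. She should keep her working allelic exchange method and change the order. She should first put asd1 on a counterselectable holding plasmid in the asd1 deletion strain, then delete asd2. Recovering double mutants now would strongly support lethality as the earlier obstacle.

She can then try curing that plasmid on diaminopimelate medium, which directly tests whether an empty host can live. If it cannot, as I expect, she should bank the complemented strain and introduce each asd1 production plasmid before selecting against the holding plasmid.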